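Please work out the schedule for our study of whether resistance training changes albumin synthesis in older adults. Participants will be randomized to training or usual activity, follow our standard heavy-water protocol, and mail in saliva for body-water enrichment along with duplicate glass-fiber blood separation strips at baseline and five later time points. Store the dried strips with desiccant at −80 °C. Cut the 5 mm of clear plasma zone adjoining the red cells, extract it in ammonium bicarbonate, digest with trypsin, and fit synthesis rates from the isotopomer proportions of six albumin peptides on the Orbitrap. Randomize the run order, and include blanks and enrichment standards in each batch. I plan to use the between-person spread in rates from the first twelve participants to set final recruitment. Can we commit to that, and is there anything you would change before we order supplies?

My first worry is the strip, since proteins can travel unevenly through glass fiber and the 5 mm beside the red cells may not represent whole plasma. That would matter if I were measuring concentration. I am measuring isotopomer proportions within each peptide, however, and lightly deuterated albumin should migrate and extract like unlabeled albumin. Variable recovery should therefore affect signal strength without appreciably changing the rate. Some hemolysis is possible, but albumin is abundant, and an interference would probably show up as one peptide disagreeing with the other five.

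Mailing also seems a small risk, because the deuterium I am following is bound to carbon and should survive drying and digestion. Saliva tracks each person's precursor enrichment, including lapses in dosing. The Orbitrap can distort isotope proportions, but the enrichment standards should reveal that, and randomized run order keeps drift from masquerading as a training effect. I see no reason to add a venous comparison.

Albumin has a half-life of roughly three weeks, so four weeks of labeling should capture a good part of the rise, with early samples defining the slope and later ones constraining the curve.

The weaker step is setting recruitment from twelve people. A standard deviation from so few could plausibly correspond to a true value between about 0.7 and 1.75 times my estimate, and sample size scales with its square. A fortuitously tight first group could leave the trial underpowered, while ignoring the arms would mix any training effect into the spread.

I will order the supplies as planned and collect strips at baseline and on days 3, 7, 14, 21 and 28 of labeling, with saliva following our standard protocol. My only change is to set recruitment from the upper one-sided 80% confidence limit of the pooled within-arm standard deviation, about 1.27 times the observed value, once the first twelve have finished.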